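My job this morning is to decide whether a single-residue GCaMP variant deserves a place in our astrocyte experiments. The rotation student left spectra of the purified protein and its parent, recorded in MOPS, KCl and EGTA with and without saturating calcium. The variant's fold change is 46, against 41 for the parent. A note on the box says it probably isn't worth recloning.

Ordinarily I'd dismiss so small a gain, but that assumes the buffer represents cytosol, and this one lacks magnesium. Millimolar Mg²⁺ can multiply a GCaMP's calcium-free glow severalfold without moving its ceiling. One residue can change that factor greatly, so I can't count on it cancelling.

I'll repeat both endpoints at matched protein concentration, with and without 1 mM free Mg²⁺ after chelation, and judge by saturated over calcium-free fluorescence in magnesium. The variant stays for now. Evidence across cell types is thin, so I'll confirm any lead in astrocytes.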